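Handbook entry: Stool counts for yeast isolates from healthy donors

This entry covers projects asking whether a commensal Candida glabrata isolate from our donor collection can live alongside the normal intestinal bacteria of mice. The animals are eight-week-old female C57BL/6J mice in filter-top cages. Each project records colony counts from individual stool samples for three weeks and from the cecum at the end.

1. Pilot each isolate across several cages, alongside ATCC 2001. Three-week carriage of that reference background is supported by only one facility. Other labs can see clearance within days, for unknown reasons, and donor isolates may differ again.
2. Provide chow and plain water throughout, without immunosuppression. Customary antibiotic treatment raises counts but disturbs the bacteria in question.
3. After acclimation, gavage 10⁸ cells once. Keep separate saline controls to reveal background yeast or contamination.
4. Sample stool about twice weekly, because early positives may reflect transit. Collect the cecum, the main reservoir, on day 21.
5. Include undiluted homogenate on chromogenic Candida agar. Successful reference carriage is only about 10³ CFU/g, so demanding 10⁵ would reject a working model.
6. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams). State the one-colony limit and fraction positive so that blank plates can be interpreted.
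7. Accept the model if most mice plateau and finish positive while controls remain negative. Otherwise, verify viability and sensitivity before concluding that the isolate was cleared, which is quite possible.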